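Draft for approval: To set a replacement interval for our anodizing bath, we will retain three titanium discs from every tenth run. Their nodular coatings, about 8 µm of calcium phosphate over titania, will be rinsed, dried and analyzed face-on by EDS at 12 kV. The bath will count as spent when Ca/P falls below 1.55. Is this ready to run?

Comments: A fixed limit is being applied to a reading from an irregular surface. Wherever shape can affect how a signal escapes, crossing the limit may reflect texture as well as chemistry. Here the nodules could inflate Ca/P, possibly by absorbing phosphorus X-rays, so an exhausted bath could keep passing.

Face-on ratios from such coatings can exceed cross-section ratios by as much as 0.5 or so, and the gap is too variable to subtract. Sections match diffraction better, although the evidence is slim. Please amend as follows.

1. Record diffraction patterns and face-on spectra before cutting.
2. Section perpendicular to the coating, mount in conductive resin and polish.
3. Confirm that the edge survived, then run at least three line scans from the metal outward.
4. Judge the bath on Ca/P averaged over the outermost 2 µm, omitting resin and voids.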